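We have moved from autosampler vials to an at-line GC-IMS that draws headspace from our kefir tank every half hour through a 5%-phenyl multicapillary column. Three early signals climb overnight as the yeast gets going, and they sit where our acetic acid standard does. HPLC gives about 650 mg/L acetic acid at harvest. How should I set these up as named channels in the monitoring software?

Validate them before naming them. IMS can miss that much acid in dairy, while ethyl acetate and diacetyl can occupy its positions. Some instruments resolve them and others don't, so run all three standards separately on yours.

Next, sample a low-yeast ferment with at least as much assayed acid through the same line. If the signals are missing, keep HPLC for the acid and provisionally name channels only for aroma standards they match. Where diacetyl overlaps the acid, try a drift tube near 120 °C, if permitted, or a polar column.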